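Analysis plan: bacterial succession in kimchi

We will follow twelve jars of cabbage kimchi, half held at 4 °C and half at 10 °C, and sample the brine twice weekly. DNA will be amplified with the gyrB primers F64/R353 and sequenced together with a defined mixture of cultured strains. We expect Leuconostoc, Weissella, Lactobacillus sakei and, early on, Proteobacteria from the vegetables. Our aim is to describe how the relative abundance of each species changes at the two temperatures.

The primary outcome will be (gyrB reads + parE reads of a species) / (all gyrB and parE reads in that sample), with no division by gene number.

We include parE because the primers co-amplify it in Firmicutes, unevenly across species. It typically accounts for 60–90% of Leuconostocaceae reads, against about 30% for L. sakei, and Proteobacteria contribute none. Restricting analysis to gyrB would lower Leuconostoc counts some 2.5- to 10-fold and make L. sakei appear to take over too early.

Our reference will hold both genes, trimmed to the amplicon and labelled, from multiple genomes per species. Identity thresholds will follow the distances within and between those species. We will track each species' parE fraction across jars and examine large departures for sparse counts or wrong assignments. Any lineage counts will treat the genes separately.

These shares may not transfer exactly to kimchi strains, so we will measure them ourselves. Estimates will be reported as semiquantitative and checked against the defined mixture and genus-level 16S profiles of selected brines, particularly for remaining underestimation of Leuconostoc.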